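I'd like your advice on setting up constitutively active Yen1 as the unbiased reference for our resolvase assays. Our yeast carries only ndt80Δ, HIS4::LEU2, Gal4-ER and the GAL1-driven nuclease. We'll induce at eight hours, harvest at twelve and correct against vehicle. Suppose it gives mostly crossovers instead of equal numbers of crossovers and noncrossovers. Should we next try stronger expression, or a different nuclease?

Both options keep the same correction, which treats the cells' own output as independent of the enzyme you add. When two routes compete for a precursor that is constantly replenished, opening one reduces the flow through the other, and the untreated sample ceases to be a fair baseline.

Your strain will make double-strand breaks right through the arrest, and repair many as noncrossovers. Yen1 probably catches some of those intermediates early. The vehicle correction then charges it for noncrossovers that only the control made, and it appears crossover-specific. More enzyme would leave that problem in place, and switching could mean discarding a perfectly good reference.

I would keep Yen1, and stop the breaks between junction accumulation and induction. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 to the strain. Once 80–85% of cells show full Zip1 synapsis, give 1 µg/mL rapamycin to remove Rec104 from the nucleus, wait about an hour, and add 4 µM β-estradiol. Measured from induction within that culture, the gains should be roughly 1:1. Run rapamycin alone alongside it, and if noncrossovers still climb there, check the depletion and induce later.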